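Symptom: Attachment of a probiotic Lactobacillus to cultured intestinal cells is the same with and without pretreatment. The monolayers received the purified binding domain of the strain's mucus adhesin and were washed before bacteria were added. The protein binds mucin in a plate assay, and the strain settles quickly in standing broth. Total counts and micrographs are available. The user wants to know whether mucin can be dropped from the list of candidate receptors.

Totals combine bacteria attached to host ligands, to added protein and to each other. Rapid settling hints at self-association, so the domain may be covering mucin while offering new footholds to the bacterial adhesin. Omitting zinc does not exclude this. Keep mucin on the list.

Remedy: Repeat with a different, nonaggregating protein that binds the same mucin sites. Compare it with buffer, the original domain and a nonbinding relative. Start at 6 µM each for 40 minutes at room temperature, wash, and allow one hour at 37 °C for attachment. Avoid redundant adhesins and include an adhesin-negative strain. Blindly score ten or more cells per condition in three independent cultures, recording the clumped fraction and 100 × treated mean / buffer mean.

Interpretation: Specific inhibition by the substitute supports shared ligands. Level counts with new aggregates suggest bridging, while level counts without them call for an activity check and titration.

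The bridging explanation rests on limited staphylococcal evidence. Check it here by seeing whether domain-coated wells retain your strain but not its adhesin-negative counterpart.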